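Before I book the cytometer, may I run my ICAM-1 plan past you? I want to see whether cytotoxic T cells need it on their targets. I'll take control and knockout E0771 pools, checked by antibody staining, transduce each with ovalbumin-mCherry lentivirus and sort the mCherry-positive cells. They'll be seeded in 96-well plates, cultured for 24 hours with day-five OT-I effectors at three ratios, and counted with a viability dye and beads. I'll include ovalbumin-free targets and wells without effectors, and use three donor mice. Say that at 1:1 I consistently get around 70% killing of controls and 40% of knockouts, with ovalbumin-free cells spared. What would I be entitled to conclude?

Let's first put the difference on a rate scale. Survival is 30% for controls and 60% for knockouts, each relative to its own wells without effectors. Taking negative logarithms gives about 1.2 and 0.5, so controls are being killed roughly twice as fast or a little more. At 1:1 we need less than one kill per effector in 24 hours, well within the capacity of day-five OT-I cells, and neither group is at the ceiling.

Could the separately transduced pools simply display different amounts of antigen? OT-I effectors can respond to a handful of peptide-MHC complexes, whereas lentiviral ovalbumin should supply, very roughly, hundreds or more per cell. Halving the killing rate would probably take a large drop in presentation, or about half the knockouts losing expression. Sorted polyclonal pools made with the same virus are unlikely to differ that much. We can also compare their mCherry distributions in the wells without effectors at no extra cost, and H-2Kb-SIINFEKL staining would check presentation directly.

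We might also wonder about growth, since the targets could double during the assay. Normalising each line to its own wells without effectors largely removes that, provided we harvest adherent cells as well as floating ones. Bead counts capture the loss of cells that have disintegrated, and the spared ovalbumin-free targets argue against medium exhaustion or nonspecific toxicity.

So we can conclude that ICAM-1 on E0771 targets makes antigen-specific killing by OT-I effectors more efficient, but is not essential, since 40% of knockouts are still killed. That fits its role in stabilising contacts through LFA-1. The gap may narrow at higher ratios as killing saturates. The conclusion applies to this high-affinity interaction in culture, and does not establish the same dependence for weaker antigens or in tumours. The plan is sound enough to book the cytometer.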